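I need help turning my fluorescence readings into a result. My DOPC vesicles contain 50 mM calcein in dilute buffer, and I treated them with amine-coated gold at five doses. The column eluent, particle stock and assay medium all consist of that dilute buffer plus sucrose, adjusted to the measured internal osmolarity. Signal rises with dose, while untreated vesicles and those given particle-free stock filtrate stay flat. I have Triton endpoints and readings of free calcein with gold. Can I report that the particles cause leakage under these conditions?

Yes, the ordinary comparison with your blank answers that question. Attribution becomes difficult when calcein is balanced with external NaCl, because particles and salt can jointly cause release that a salt-only blank never shows. Your vesicles and particles are already in sucrose with dilute buffer, so there is no added NaCl to act as a partner. You can analyse the data you have.

1. Align the traces to the moment of addition. Pair each treated reading with the untreated blank at the same time, which accounts for background fluorescence and spontaneous escape of dye.
2. Examine your free calcein readings at every gold dose. If gold leaves the signal unchanged, no optical correction is needed. If it lowers the signal, correct the gold-containing readings for that loss.
3. Confirm that the Triton endpoints have reached a plateau within the detector's range. Allow for dilution if the detergent added appreciable volume.
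4. Calculate percentage release as 100 × (F − Fblank)/(FTriton − Fblank). Here F is the treated sample, Fblank is the untreated sample, and FTriton is the treated sample after complete lysis.
5. Process the filtrate control in the same way. A value near zero argues against a soluble ingredient of the stock being responsible.
6. Plot release against time, then plot release at one common time against particle-to-lipid ratio. Show the spread of any replicates and say whether they came from independent vesicle preparations.

Provided the trend remains after normalisation, report that these amine-coated particles cause dose-dependent calcein leakage from DOPC vesicles in osmotically matched, buffered sucrose. Give the particle size, buffer composition, pH and temperature alongside the result.

Keep the wording to leakage, since dye release does not distinguish pores from transient defects or vesicle rupture. You do not need another assay medium to support the statement you propose.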